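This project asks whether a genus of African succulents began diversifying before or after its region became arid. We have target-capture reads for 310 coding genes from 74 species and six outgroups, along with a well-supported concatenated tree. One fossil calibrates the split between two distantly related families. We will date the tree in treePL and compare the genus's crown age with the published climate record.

Before making the climate comparison, we will test how far processing moves the age. Altered relative branch lengths can shift it by tens of percent with relationships intact, although evidence on typical shifts is thin. Bootstrapping one alignment misses this.

We will build nucleotide and codon-aware alignments and filter each at 15%, 50% and 80% of genes per sample, retaining taxa defining the crown and calibrated nodes. Keeping the calibration constant, we will re-estimate branch lengths, cross-validate smoothing and date bootstraps for all six. If the resulting range spans the onset of aridity, we will report the order as unresolved.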